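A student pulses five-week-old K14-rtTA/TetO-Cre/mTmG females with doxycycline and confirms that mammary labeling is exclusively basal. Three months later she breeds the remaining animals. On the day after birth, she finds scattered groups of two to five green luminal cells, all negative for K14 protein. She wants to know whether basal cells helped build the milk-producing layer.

**What most likely produced these groups?**
They probably reflect driver leak. This system can label luminal cells during pregnancy without doxycycline.

**Don't her checks exclude that?**
They do not. Virgin sampling and washout both precede the leak, and brief Cre expression leaves permanent GFP in cells that lack K14 later.

**What should she measure?**
Evidence on the leak is sparse, so she needs never-induced, triple-transgenic mothers of matching stage and parity. She should count clones per amount of epithelium in each mouse and subtract the control mean from the induced mean. Only an excess could suggest basal ancestry.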